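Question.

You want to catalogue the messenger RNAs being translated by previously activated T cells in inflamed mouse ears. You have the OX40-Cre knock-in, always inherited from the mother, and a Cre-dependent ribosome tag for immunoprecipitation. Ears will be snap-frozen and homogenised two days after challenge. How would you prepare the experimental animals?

Model answer. Recombination in the male germline is the familiar concern, but maternal inheritance avoids it.

The weakness is that one driver decides whose RNA is collected from a mixed tissue. Identity markers often extend to lineages that nobody originally examined. In injured retina cultures, for example, migrating support cells can express a neuronal marker and be measured as regrowing axons. Here, any other tagged cell would have its transcripts attributed to T cells.

OX40-Cre does recombine widely in healthy epidermis and hair follicles, so directly bred mice would yield keratinocyte ribosomes too. I would use them only as donors, transferring purified T cells in large numbers into Cre-negative, Rag-deficient hosts. After confirming engraftment, I would sensitise and challenge those hosts. Before sequencing, I would check that the precipitate is enriched for T cell transcripts and depleted of keratin transcripts.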